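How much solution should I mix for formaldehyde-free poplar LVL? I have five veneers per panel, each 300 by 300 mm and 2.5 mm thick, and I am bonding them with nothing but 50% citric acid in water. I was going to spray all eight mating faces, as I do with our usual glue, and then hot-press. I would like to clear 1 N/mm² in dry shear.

Mix enough for four faces. Each joint should have sprayed wood on one side and bare wood on the other, because spraying all eight invites severe delamination.

Wetting both sides helps many glues form a continuous film. Citric acid instead forms esters with lignin and carbohydrates, making the touching wood surfaces their own adhesive. A second coating might hinder contact, add steam or damage the wood. Those explanations are untested, and the evidence against it is qualitative, so press a spare panel your way if you want to check.

Your faces are 0.09 m², so 134 g/m² means about 12.1 g each, or 48 g per panel plus spraying losses. Spray the tops of the lower four sheets, mark them, and dry the veneers at 60 °C for six hours. Stack them marks upward, grain parallel, under the bare fifth sheet.

At 180 °C, hold 1.5 MPa for 5 minutes, 3.0 MPa for 10, 1.5 MPa for 2.5 and 0.5 MPa for 2.5. Should a joint open, look for an inverted sheet or stray spray before raising the dose.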